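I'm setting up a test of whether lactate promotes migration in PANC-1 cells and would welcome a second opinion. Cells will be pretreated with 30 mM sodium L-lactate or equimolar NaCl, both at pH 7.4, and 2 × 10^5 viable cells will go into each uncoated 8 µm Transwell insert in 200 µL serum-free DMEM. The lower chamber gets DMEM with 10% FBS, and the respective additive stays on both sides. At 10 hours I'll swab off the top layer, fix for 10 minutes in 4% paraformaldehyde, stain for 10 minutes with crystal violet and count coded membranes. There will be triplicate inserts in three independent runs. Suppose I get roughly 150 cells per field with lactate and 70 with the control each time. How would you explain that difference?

The count beneath the membrane depends on how many cells are available, how many cross and whether they divide afterwards. The difference to be explained is 150 divided by 70, or about 2.1-fold.

Growth is the first alternative to consider. PANC-1 cells double in roughly two days, giving about a 15% increase over 10 hours, and probably less in a serum-free upper chamber. Even if lactate shortened the doubling time to 24 hours while controls stopped dividing altogether, the ratio would reach only about 1.3. Explaining the whole result would require more than one extra doubling during the assay. Any growth during pretreatment is cancelled by loading equal numbers of viable cells.

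Survival or attachment could also differ, particularly on an uncoated membrane. However, about half the control cells would have to be lost or fail to attach. PANC-1 cells are robust and adherent, the incubation is short, and DMEM supplies glucose, so a loss of that size is unlikely. Staining one unswabbed insert per condition would show it readily.

Finally, 30 mM sodium lactate adds roughly 60 mOsm/kg, which could affect movement by itself. Equimolar NaCl matches both that load and the sodium, and the pH is matched too. With the additive on both sides, there is no imposed lactate gradient, and both groups face the same serum gradient.

The best explanation is that lactate increases PANC-1 migration towards serum, approximately doubling the number of cells crossing in 10 hours, with proliferation contributing little. The design is sound for that conclusion at 30 mM. It does not distinguish faster movement from better directional sensing, or lactate metabolism from receptor signalling, and a claim about invasion would require a matrix-coated insert.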